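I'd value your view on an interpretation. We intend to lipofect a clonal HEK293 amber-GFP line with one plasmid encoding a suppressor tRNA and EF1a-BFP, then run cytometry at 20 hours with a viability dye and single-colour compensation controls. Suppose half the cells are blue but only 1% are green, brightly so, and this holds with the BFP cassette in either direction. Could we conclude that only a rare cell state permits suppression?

Spillover is the first suspect for a small green population, but your compensation controls cover it.

The weaker link is treating expression of one gene as proof that another on the same DNA is working. Active transcription units can interfere despite using different polymerases, so a property of the construct can pass for a property of the cells.

Your BFP is a strong Pol II cassette, and your tRNA depends on Pol III. That pairing can lower the readthrough-positive fraction severalfold, to below 2%, while sparing the marker-positive fraction and the brightness of the cells that still respond. It happens in both tandem and convergent layouts, so agreement between your two versions wouldn't exclude it. The mechanism is unsettled, but the pattern is just what you describe, and you could spend months seeking a rare state in cells that are widely capable of suppression.

Before drawing that conclusion, test whether the marker is making responders rare. Compare your construct with a tRNA-only plasmid, a mixture of separate tRNA and BFP plasmids, and a same-sized combined plasmid whose Pol II promoter is inactive. Match copy numbers, top up with promoterless filler, and include BFP alone for background. At 12 and 20 hours, score green cells among all live cells, without a blue gate. If marker activity is responsible, the inactive version should give more green cells despite its unchanged size. Should the mixture also restore them, use separate plasmids for any study of cell states.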